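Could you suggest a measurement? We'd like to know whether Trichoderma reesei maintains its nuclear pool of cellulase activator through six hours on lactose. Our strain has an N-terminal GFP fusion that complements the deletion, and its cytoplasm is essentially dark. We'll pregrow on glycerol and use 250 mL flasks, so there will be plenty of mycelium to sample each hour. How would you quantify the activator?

I'd start by asking whether your tag and your protein have the same lifetime. When a label survives the thing it marks, signal left by the departed is added to signal from the survivors. People who follow injected cells by PET run into this: dead cells release their radioactive metal into the circulation, and the blood seems to hold more cells than it does.

Your equivalent is GFP left over from digested activator. With microscopy alone, you could conclude that the pool is maintained while it is actually shrinking. I can't say by how much, as that depends on the fusion.

In T. reesei, an activator can be broken down while its GFP goes on fluorescing, apparently confined to the nucleus, so your dark cytoplasm doesn't establish that the protein is whole. Pair each hourly image with biomass frozen on the spot. Extract cold with protease inhibitors and run an anti-GFP Western at about 20 µg per lane, resolving the fusion from 27 kDa free GFP. If the intact share remains high, brightness will serve. Otherwise, quantify the full-length band against a loading control, and since your claim concerns the nuclear pool specifically, blot nuclear fractions too.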